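A microbiologist would assume that a dye meant to block PCR from dead cells enters all of them. In Halobacterium, some escape and count as alive, partly because brine weakens the dye and probably also because a protein coat hinders entry.

A chemist likewise expects an hour in strong acid to prepare cellulose for sugar analysis. Yet some coarse powders stay partly undissolved, probably because acid enters slowly, and glucose reads low. Both methods undercount sheltered material.

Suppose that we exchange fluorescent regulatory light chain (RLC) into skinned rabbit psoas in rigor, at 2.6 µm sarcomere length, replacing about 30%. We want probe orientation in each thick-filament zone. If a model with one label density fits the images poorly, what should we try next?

Here too, a reagent must enter packed material, where open sites tend to fill first. RLC corresponds to the dye or acid, and filament overlap to the coat or dense particle. The P-zone, near the filament center, largely escapes overlap, so a single density would understate its contribution.

Rigor exchange can indeed label this zone most, probably because access outweighs any loosening of RLC by cross-bridge strain. Laboratories disagree, so test your preparation. Since breaking up the lattice would destroy the subject, change the analysis. Measure the microscope's blur, include it in a fit with separate zonal densities, and compare with the uniform fit. Then take conformation from intensity-normalized polarization, checking that both models give similar orientations.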